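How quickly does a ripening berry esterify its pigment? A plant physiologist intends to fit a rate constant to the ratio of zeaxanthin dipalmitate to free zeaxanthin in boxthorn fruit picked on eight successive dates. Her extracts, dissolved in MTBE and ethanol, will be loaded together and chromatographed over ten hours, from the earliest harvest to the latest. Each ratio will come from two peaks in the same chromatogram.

Let the true ratio be R. If a fraction f of dissolved diester disappears hourly while free zeaxanthin persists, the ratio measured after t hours is R × (1 − f)^t. In a customary 10 °C tray, f can be roughly 0.1 despite the MTBE, probably through crystallization. Her ripest sample would then give about R/3, making esterification look too slow.

Because f probably varies between extracts, a single correction is unreliable. She should instead bring f toward zero by holding the vials at 20 °C, with an antioxidant for protection, and verify this through hourly injections of her ripest extract.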